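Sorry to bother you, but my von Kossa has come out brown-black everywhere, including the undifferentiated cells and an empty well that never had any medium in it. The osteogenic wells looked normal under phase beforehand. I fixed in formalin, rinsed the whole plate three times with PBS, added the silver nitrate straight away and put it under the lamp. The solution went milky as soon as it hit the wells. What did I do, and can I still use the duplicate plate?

The PBS rinse is almost certainly the culprit. Silver nitrate reacts with its chloride and phosphate to form insoluble silver salts, which caused the milkiness and then darkened under the lamp. That explains the empty well too. The stained plate can't be reliably rescued, but the duplicate should be fine if it hasn't had silver on it, even if it is sitting in PBS.

- Fix it in formalin for 15 to 30 minutes if you haven't already, then rinse gently three to five times with deionized water.
- Test first by adding silver nitrate to a little of the final rinse in a tube. If it clouds, keep washing. If it also clouds with fresh water, change your water source, and remake the silver solution if that is cloudy itself.
- Add 1 to 5% silver nitrate made in deionized water, and expose to UV or a bright lamp for 20 to 60 minutes.
- Rinse with water, add 5% sodium thiosulfate for five minutes to remove unreacted silver, and rinse again.

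Try an empty well, an undifferentiated well and one osteogenic well before committing the rest. Only the last should develop black deposits. If background persists, stain the remaining wells with 2% alizarin red at pH 4.2.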